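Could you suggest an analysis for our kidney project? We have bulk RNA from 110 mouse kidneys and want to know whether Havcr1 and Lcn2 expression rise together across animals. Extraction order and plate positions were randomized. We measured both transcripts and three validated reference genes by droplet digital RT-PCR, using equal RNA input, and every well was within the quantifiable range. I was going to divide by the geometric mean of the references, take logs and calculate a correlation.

Your plan is suitable. Correlations between genes need extra care when they come from bulk RNA-seq, because many genes' read counts are not proportional to library size. One scaling factor per sample then leaves trends that can create or mask a relationship, and each gene has to be tested against library size.

Your values come from droplet digital PCR. Each concentration is estimated from the fraction of positive droplets in its own assay. There is no sequencing library, so there is no library-size dependence to test or remove. Proceed as usual:

1. Confirm that positive and negative droplets separate clearly and that the no-template and no-reverse-transcriptase controls are clean.
2. Divide each target's concentration by the geometric mean of the three references, and take logs.
3. Plot Havcr1 against Lcn2, looking for outliers or distinct groups of animals.
4. Report the Spearman correlation with a confidence interval, obtained by resampling mice.

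Interpret the result as co-variation across whole kidneys. It does not by itself show that either gene regulates the other.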